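Cell culturists naturally assume that rinsing away a repressing drug will get the most from their producer cells. With weakly adherent 293T cells, however, rinsing tends to make the week's harvest smaller and less consistent, probably in part because it loosens the cells.

Surface chemists similarly trust a carbon coating that was intact when inspected. Yet a large dose of ionic liquid can push it aside, leaving droplets on bare support. In each case, a liquid applied for a good reason can undermine the layer on which the result depends.

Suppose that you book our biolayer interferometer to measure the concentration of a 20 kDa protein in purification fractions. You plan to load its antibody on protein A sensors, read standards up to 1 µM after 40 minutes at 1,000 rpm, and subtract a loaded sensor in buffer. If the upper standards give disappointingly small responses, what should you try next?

Your assay also rests on a detachable layer, and losing it subtracts from the reading. Antibody takes the place of the cells or carbon, and sample that of the liquid. Unlike a rinse, though, this exposure cannot be skipped, because for some antibodies antigen binding itself accelerates release from protein A. Your reference would miss that loss, and you could mistake the flattened response for saturation.

Before loading more antibody or waiting longer, run equally loaded sensors for up to two hours in the top standard, unrelated protein and buffer. Include an unrelated antibody in the top standard. A raw trace that declines faster than the reference, only for the matching pair, points to induced release. If you see it, couple your antibody covalently to amine-reactive sensors and run both standards and fractions on those.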